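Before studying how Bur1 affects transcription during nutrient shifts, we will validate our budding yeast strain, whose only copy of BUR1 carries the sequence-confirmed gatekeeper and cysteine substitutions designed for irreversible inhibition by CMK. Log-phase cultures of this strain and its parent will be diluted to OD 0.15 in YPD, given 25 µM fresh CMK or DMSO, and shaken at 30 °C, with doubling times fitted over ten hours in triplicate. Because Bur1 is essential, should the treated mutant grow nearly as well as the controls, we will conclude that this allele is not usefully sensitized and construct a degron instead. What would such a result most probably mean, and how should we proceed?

Would normal growth show that CMK fails to inhibit this kinase? Only if inhibition were deep enough and lasted most of the ten hours. So I need to ask whether the experiment ensures that.

Could the strain be wrong? The substitutions are sequenced, and there is no second copy to cover for them. Could the stock have decayed? It is fresh. Could general toxicity confuse the comparison? The treated parent would reveal that. Drug efflux remains possible, but CMK can inhibit similarly engineered kinases in intact yeast.

Is one dose really equivalent to losing an essential gene? No. A deletion removes the protein permanently. CMK permanently disables only the molecules it reaches, and the cells keep making more. Meanwhile, CMK is a reactive chloromethyl ketone sitting in warm broth full of peptides and other nucleophiles. The cell mass also rises many times over. Free drug could fall well before the run ends. New Bur1 would then stay active, and a modest fraction of normal activity may support growth. A doubling time fitted across ten hours could hide a strong early block, though results differ between labs on whether CMK inhibition fades in liquid culture.

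Does that matter for the intended work? Probably much less. Transcription responds to nutrient shifts within minutes, so an hour of good inhibition may be enough.

I would read near-normal growth as most probably reflecting temporary or incomplete inhibition of an allele that is still sensitized. I am fairly confident that growth cannot justify rejecting it. I am less sure that drug loss is the cause.

I would hold off on the degron and blot for phosphorylation of the Spt5 C-terminal repeats, a direct Bur1 target, against total Spt5. I would sample both strains, with CMK or DMSO, from ten minutes to several hours. If the signal drops only in the treated mutant, I would work within that window, redosing if it recovers. I would build the degron only if even the early samples show no useful drop.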